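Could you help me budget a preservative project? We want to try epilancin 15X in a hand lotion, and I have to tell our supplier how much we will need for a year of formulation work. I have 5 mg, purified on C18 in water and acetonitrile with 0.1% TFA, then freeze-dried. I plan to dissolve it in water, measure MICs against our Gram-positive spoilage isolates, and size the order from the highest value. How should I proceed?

Convert it to the chloride salt first, or you may greatly overorder. Trifluoroacetate stays paired with this peptide through freeze-drying and can markedly raise its MICs, even at levels too low to affect bacteria.

Dissolve the powder in 2 mM HCl, about 3 mL per mg, freeze it in liquid nitrogen, and lyophilize overnight. Do this at least three times. Only then dissolve it in sterile water, measure the concentration, and run the MICs for your budget. No conversion factor is established, so test a reserved, untreated portion alongside to see the difference.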